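Transfer-deficient mutants of ATG2A are meant to reveal whether cells need this protein to carry lipids between membranes. Some appear also to weaken its ability to hold membranes together. Repeating a failed rescue cannot distinguish these explanations, because every replicate of a doubly damaged protein inherits both defects.

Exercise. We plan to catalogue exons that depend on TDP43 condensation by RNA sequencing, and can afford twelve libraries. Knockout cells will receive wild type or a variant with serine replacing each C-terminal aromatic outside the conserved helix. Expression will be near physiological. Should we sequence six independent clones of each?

Solution. The entire catalogue would rest on one extensively altered protein. If that alteration disrupts two functions, replication only measures their combined effect more precisely. Here condensation stands where lipid transfer did, and the second loss comes from two tryptophans flanking the helix. Exons needing them would be listed as condensation-dependent, though how many is unknown.

These tryptophans support exon skipping even though condensation survives their removal. Changing only phenylalanines to serine blocks condensation and largely preserves skipping on tested targets. Spend the libraries on three clones each of wild type, knockout, the phenylalanine-only mutant and a tryptophan-only mutant, keeping rescue levels matched. Exons rescued by the phenylalanine mutant do not need detectable condensation. Treat those that fail with it, but are rescued by the tryptophan mutant, as candidates only.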